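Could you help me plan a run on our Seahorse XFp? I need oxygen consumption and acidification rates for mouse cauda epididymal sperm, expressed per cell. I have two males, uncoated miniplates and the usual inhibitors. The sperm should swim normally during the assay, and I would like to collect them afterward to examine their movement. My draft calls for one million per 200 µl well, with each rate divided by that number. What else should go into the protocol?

Raise the load to about eight million per well, and change your denominator. The XFp reads a temporary 2 µl chamber, which holds just 1% of an even suspension. Your draft puts only 10,000 sperm there, whereas eight million supplies 80,000.

That density may sound suffocating, but mixing and waiting restore the oxygen used during each reading. Expect steady basal rates for roughly 50 minutes without attaching the cells.

1. Using wide-bore tips, prepare sperm at 100 million/ml. Finish any bicarbonate-dependent capacitation first.
2. Put 80 µl in each of six uncoated wells, reserving two blanks. Two males should suffice.
3. Spin at 1,300 × g for one minute in each plate orientation.
4. Replace the supernatant with 200 µl of modified Tyrode's medium (pH 7.4, 37°C, NaCl replacing HEPES and bicarbonate). Resuspend the sperm and fill the blanks.
5. Equilibrate for 12 minutes, then run cycles of two minutes mixing, one waiting and three measuring.
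6. Discard the first two cycles and average cycles three to six. Check that untreated rates hold steady and raw oxygen always rebounds. If recovery is incomplete, mix longer or load fewer cells.
7. Subtract the oxygen consumption remaining after rotenone plus antimycin A (1 µM each), and the acidification remaining after 50 mM 2-deoxyglucose. Remember that respiratory CO₂ also acidifies. Keep motility wells free of drugs.
8. Mix each well afterward and count a 10 µl sample.

Then calculate **rate per sperm = measured rate / (sperm per µl × 2 µl)**. Dividing by the entire well's count would make your answer about 100 times too small.

This load comes from one strain on one instrument model and may not be optimal. Watch for settling, which inflates per-sperm rates. Post-run motility is not established, so compare recovered cells with a time-matched aliquot.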